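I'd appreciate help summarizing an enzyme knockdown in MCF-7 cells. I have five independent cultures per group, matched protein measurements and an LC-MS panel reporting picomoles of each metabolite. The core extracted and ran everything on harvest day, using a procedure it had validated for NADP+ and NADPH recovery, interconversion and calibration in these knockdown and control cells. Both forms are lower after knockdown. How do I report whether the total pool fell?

You can analyze the measurements you have. A panel can misstate the direction of an NADP change when generic handling allows unequal cofactor losses, or when ion suppression differs between groups. Your core validated both forms in the very conditions you are comparing, so no remeasurement is needed.

1. For each culture, add the picomoles of NADP+ and NADPH and divide by the matching protein amount.
2. Take the natural logarithm of each total. Calculate the knockdown mean minus the control mean, with a 95% Welch confidence interval. If the cultures were set up as matched pairs, use a paired interval.
3. Exponentiate the difference and its limits to obtain the fold change and its interval.
4. Plot all ten totals, with the two forms shown separately beside them.

If the interval lies wholly below one, report that knockdown lowered the pool by the estimated amount. If it includes one, give the estimate and say that the direction remains uncertain. Describe the core's procedure and validation in your methods.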